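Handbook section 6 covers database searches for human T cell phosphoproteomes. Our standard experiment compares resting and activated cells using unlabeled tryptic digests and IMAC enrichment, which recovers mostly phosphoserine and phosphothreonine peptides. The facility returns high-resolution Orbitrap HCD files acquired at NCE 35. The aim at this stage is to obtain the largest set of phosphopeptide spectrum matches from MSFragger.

Most people first make phosphate a variable modification, perhaps adding labile offsets for safety. At our energy, offsets alone give roughly a third more matches than the former and about 15% more than the combination.

1. Delete variable phosphate completely. Most phosphates dissociate, so candidates that retain them contribute little evidence.
2. Select labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899. The summed masses cover peptides with several phosphates.
3. Turn on delta mass localization with a fragment remainder of −18.01056, which accounts for phosphoric acid loss. Leave diagnostic and peptide remainder ions blank.
4. Retain neutral loss removal, since ordinary dehydration resembles that remainder.
5. Report mass shifts as variable modifications for downstream tools, then use Percolator and a 1% FDR filter to control errors.
6. Run PTMProphet in lability mode, because the search cannot position multiple sites. Exclude its phosphoric acid neutral loss so that water losses do not misdirect it.

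Near NCE 25, more phosphate survives and the combined search draws about level, so compare settings again if acquisition changes.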